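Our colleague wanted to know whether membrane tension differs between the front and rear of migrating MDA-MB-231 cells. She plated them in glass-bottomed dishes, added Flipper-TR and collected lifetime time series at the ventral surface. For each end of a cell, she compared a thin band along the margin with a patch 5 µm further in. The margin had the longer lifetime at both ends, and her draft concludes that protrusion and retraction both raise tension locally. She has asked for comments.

Subtracting an interior value from an edge value is the customary analysis, but on glass it gives a positive answer even for a motionless edge. Adhesion shortens the lifetime by around 0.25 ns, while the margin includes membrane lifting away from the surface. The resulting 1–2 µm border could explain her entire rear signal. Her reference patch also sits partway down any gradient at the front.

She should replot full profiles to at least 10 µm, separating sectors that advance or withdraw faster than 0.2 µm/min. The informative part starts past the border. A protruding front should keep falling steadily, whereas a retracting rear should settle onto a low plateau. She should compare both slopes and absolute lifetimes there, discarding the outer 2 µm for now.

The stronger test uses cells of matching shape treated with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. They should retain the border and lose the long slope. Subtracting their profile, distance by distance, leaves the part she can attribute to actin dynamics.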